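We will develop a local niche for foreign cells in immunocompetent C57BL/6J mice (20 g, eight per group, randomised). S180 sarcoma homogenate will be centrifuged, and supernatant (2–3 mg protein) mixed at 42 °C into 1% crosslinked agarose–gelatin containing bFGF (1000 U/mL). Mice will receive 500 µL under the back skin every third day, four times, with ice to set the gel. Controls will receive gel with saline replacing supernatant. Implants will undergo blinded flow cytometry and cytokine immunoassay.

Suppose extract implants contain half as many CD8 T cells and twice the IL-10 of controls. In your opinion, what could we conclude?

Agarose–gelatin forms a porous depot that releases protein as host cells move in. Both groups share the gel, bFGF, cooling and repeated injections, so differences between their implants can be assigned to the extract.

Could escaping extract suppress immunity throughout the mouse? The total of 8–12 mg sounds large for a 20 g animal, but nearly all of it is ordinary cellular and blood protein. Suppressive cytokines are trace components, released gradually over four doses, diluted in body fluid and generally cleared within minutes to hours. Their concentration should be far higher in the gel than elsewhere. Some response to tumour antigens in draining nodes is likely, but a general loss of immunocompetence is not.

Provided the differences are clear against variation among the eight mice per group, we could conclude that extract shifts the implant towards an immunoregulatory environment, with half the CD8 infiltrate and twice the IL-10. That supports the proposed niche, and the next step is to seed it with foreign cells and measure their survival.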